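At regular intervals along a filament of purified septin protein, an atomic force microscope can pick out a small cluster. It looks like part of the protein, but is probably lipid carried over from the bacteria that made it. Even its disappearance when a domain is deleted settles nothing, since cargo would vanish too. When two things look alike, further evidence helps only if they would give different answers.

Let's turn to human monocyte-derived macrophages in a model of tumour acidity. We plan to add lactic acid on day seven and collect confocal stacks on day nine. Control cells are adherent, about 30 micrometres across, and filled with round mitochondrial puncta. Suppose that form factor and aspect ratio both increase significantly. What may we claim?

You have a shape with two possible identities again. The apparent tubule, like the apparent domain, may be something else, here a punctum putting out a bud. And aspect ratio is your deletion experiment: it feels like confirmation, but goes up for rods and dumbbells alike. Trust the agreement and you may publish fission as fusion.

You may claim reduced circularity. Starting from puncta, fragmentation can drive form factor upwards, and budding is probably why. Chemistry can tell lipid from protein, but what separates our alternatives is size. So take day-nine cells from several donors to the electron microscope, and measure 100–150 profiles per condition at their longest. Longer profiles, with smooth tubules in the raw stacks, support elongation. Smaller profiles support fragmentation, however high the two indices go.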